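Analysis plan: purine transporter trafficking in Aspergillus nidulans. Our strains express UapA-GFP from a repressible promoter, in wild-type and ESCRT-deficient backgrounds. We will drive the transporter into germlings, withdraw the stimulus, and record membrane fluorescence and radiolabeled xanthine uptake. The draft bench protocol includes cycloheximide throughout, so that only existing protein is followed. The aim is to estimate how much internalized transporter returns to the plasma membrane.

The primary estimate will come from cultures without cycloheximide, which changes the draft protocol. In budding yeast, the drug prevents detectable return of the permease Fur4, even in an ESCRT mutant that otherwise recycles it well. Including it everywhere could give us a false zero. That evidence covers one cargo in one mutant, so we will check whether it applies to UapA.

We will limit synthesis by repressing the promoter and chasing, then record baseline uptake. Once the stimulus has cleared surface fluorescence, we will withdraw it and divide each culture into drug-free and cycloheximide arms, maintaining repression. Images and uptake will be collected at about 3, 10, 30 and 60 minutes, with later samples if return is slow. Activity will be calculated as 100 × uptake / baseline uptake.

Recycling will be scored when membrane signal and activity recover together. Recovery confined to the untreated arm will indicate that the drug blocks it. If neither arm recovers, the drug's effect remains unknown. Wild type will not count as a positive control, since it may deliver its cargo to the vacuole.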